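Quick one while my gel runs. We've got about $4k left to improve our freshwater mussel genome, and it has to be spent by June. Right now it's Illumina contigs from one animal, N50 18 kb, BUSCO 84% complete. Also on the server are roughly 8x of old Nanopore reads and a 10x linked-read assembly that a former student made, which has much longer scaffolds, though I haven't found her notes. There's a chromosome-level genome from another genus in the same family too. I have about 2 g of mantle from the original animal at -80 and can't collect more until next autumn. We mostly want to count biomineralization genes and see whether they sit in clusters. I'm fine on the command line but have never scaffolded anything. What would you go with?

I'd spend it on PacBio HiFi from the frozen mantle and assemble afresh with hifiasm. Biomineralization genes are often repetitive and tandemly duplicated, and scaffolding won't recover copies that your Illumina contigs have collapsed or missed.

Aim for about 30x, or 60 Gb for a 2 Gb genome. One Revio cell plus library should usually fit your budget, but get a quote now and check the queue and billing date. Extraction is the main risk because mantle is rich in mucus. Have the facility try 50 to 100 mg, cut without thawing, using CTAB or a Nanobind kit, and look for clean DNA mostly above 20 kb. If it's shorter, ask about their amplified low-input library.

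Before counting genes, check depth across each cluster, since half depth suggests that two alleles are posing as paralogs. Use purge_dups if needed, but inspect what it removes. Contigs of a megabase or so should hold most clusters, so save some tissue and buy Hi-C only if money remains.

I'd leave out the student's assembly, as you can't verify its source. If it holds both haplotypes, as Supernova's megabubbles export does, scaffolding with it can add false gene copies even to clean contigs. If you do need it, first check that it is one pseudo-haplotype from one animal, with few duplicated BUSCOs. Use the Nanopore reads only to check joins. Scaffolding against the other genus would impose its gene order on the very clusters you're testing, so keep it for comparison afterwards.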